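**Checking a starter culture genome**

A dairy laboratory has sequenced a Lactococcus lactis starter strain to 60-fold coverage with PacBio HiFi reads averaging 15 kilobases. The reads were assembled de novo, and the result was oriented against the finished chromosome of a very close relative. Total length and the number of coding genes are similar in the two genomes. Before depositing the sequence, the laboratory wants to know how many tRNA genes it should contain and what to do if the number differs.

The usual approach is to expect about as many tRNA genes as the finished relative has. Its flaw is that it assumes the assembler could reconstruct the repeats in which many of those genes lie. With unpaired reads of a few hundred bases, repetitive tandem arrays and rRNA operons break contigs and can drop out whole. Such a draft may lack half its tRNAs at any depth, and its target must be lowered by all the genes at those loci.

Here the reads average 15 kilobases. An rRNA operon is roughly 5 to 6 kilobases long, so many reads cross an entire operon, with its neighbouring tRNAs, and reach unique sequence on both sides. Tandem arrays are spanned as well. The cause of the loss is absent, and the relative's full count is the right target.

1. Run one tRNA predictor, with identical settings, on both genomes. A published annotation may have used different rules.
2. Compare like with like. If the reference is a chromosome alone, count any plasmid genes separately.
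3. Take the reference total as the expectation, subtracting nothing for arrays or operons.
4. Compare the totals and then the counts for each anticodon, since a gain can conceal a loss.
5. Align the genomes at every locus that differs, and inspect the reads crossing it. Reads that consistently support the new arrangement indicate a real strain difference. Reads that contradict it indicate an assembly error, which should be corrected.
6. Record the predictor, the two counts and any confirmed differences with the deposited sequence.

Close relatives can differ by a few genes, so exact agreement is not required. A count near half the reference value, however, would be a serious warning with these reads, and the laboratory should explain it before submitting the genome.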